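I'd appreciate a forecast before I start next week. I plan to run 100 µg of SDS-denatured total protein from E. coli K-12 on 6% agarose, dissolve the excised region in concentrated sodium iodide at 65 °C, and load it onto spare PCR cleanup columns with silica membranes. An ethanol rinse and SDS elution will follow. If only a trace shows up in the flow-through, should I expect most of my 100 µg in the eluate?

Protein from iodide-dissolved agarose can be missing from both the flow-through and the eluate of a silica column. With your buffer, which has no reductant, expect a poor yield. The likeliest reading is that the protein attaches to the membrane and stays there during elution.

You can improve that considerably by changing the buffer. For every 100 µL of gel, mix 1 mL of 7.5 M NaI with 400 µL of 3.75 M NaCl and add 14 µL of β-mercaptoethanol, which is about 1%. Heat the slice in this, with the tube capped, in a fume hood. Your agarose will end up at 0.4%, comfortably under the 0.8% above which yield declines. Load it in portions, make sure your rinse is absolute ethanol, and elute using 0.1% SDS in 20 mM Tris-HCl at pH 8.0.

With all of that in place, anticipate around 70–85% for individual proteins, and weaker recovery of the small ones. Adding the thiol further along would need its own parallel test, so put it in before the slice goes on the heat block.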